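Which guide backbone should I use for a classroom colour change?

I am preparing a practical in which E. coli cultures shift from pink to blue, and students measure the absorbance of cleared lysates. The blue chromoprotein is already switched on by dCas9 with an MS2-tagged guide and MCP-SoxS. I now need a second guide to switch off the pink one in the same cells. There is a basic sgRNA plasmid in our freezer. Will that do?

Copy your blue guide's MS2 backbone and change only the spacer, choosing a site downstream of the pink promoter. Bound there, it shuts transcription down even while carrying SoxS. The freezer sgRNA would probably take most of the dCas9 away from the tagged guide, whether or not it had a target, leaving your cultures pale.

Not every lab sees this, so rehearse before class. Check that pink fades, and that inducing an MS2 guide with no target leaves blue just as strong. If blue weakens, express less of the second guide.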